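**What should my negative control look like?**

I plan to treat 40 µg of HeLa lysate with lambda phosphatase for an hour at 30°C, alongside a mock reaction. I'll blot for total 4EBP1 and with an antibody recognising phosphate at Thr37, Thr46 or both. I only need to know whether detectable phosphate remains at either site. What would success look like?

**Best answer**

Your band merges different forms, and merged signals can conceal a change in one component. Extracts of unsynchronised cells, for instance, can miss a signalling increase confined to the stage just before division. With 4EBP1, conversion of the double form to the single form can keep a band strong and make an effective drug look useless, unless the forms are measured separately by mass.

That conversion may well occur partway through your reaction. But either form counts as remaining phosphate, so their proportions cannot change your verdict.

Use the ordinary Western. Success is a phospho band at background, with a clear mock band and total 4EBP1 preserved.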